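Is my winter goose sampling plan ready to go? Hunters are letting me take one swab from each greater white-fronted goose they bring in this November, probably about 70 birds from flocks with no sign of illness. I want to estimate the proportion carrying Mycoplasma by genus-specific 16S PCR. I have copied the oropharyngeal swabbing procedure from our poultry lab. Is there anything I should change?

Yes, swab the cloaca instead. Familiar chicken mycoplasmas inhabit the airways, but those of geese live mainly in the cloaca and reproductive tract, even in perfectly healthy wild birds. Oropharyngeal swabs could miss something like nine carriers in ten, making common carriage look rare. Insert a sterile synthetic swab 1–2 cm into the vent and rotate it against the wall, so that you collect more than faeces. The size of the gap rests on limited evidence, so if the hunters agree, sample both sites on a few carcasses and compare.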